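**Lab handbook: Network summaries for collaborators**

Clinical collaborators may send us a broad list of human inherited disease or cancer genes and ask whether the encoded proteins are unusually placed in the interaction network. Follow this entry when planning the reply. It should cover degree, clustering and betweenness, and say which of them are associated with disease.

1. Delete self-interactions and proteins above degree 500, so extreme hubs do not dominate.
2. Load Gene Ontology biological processes. Exclude IEA evidence, which is electronic, and IPI evidence, which itself comes from interactions. Retain terms with at least 500 genes whose children each have fewer, and only genes they annotate.
3. Draw 1,000 random non-disease sets of the list's size. These show the overall gap, part of which comes from the list's functional makeup.
4. Build 1,000 function-matched sets. This step matters most, because it narrows most gaps and can reverse one, while many persist. From each random start, try single-gene swaps with the non-disease pool, keeping those that lower the summed squared difference in term counts. Stop at zero or 100,000 steps. Swapping handles multiply annotated genes much better than random draws do.
5. Inspect fit and overlap, since matched sets are somewhat less varied.
6. Compute empirical p-values at the three quartiles, to cover more than the middle of each distribution.
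7. Tell the collaborator which gaps shrink, reverse or persist, and base every disease claim on the matched sets.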